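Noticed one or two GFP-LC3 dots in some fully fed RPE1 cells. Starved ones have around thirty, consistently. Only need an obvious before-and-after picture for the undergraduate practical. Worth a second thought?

No, one or two dots in fed RPE1 cells is normal basal autophagy, and against a consistent thirty the difference will be obvious to any undergraduate. Keep your protocol as it is and take the pictures.

1. Give the fed cells fresh complete medium an hour or two beforehand, so that spent medium doesn't raise the count.
2. Set the exposure on the starved cells, just below saturation, and use identical acquisition and display settings for both.
3. Choose typical fields with a few flat, moderately bright cells, since very high expressers can form GFP-LC3 aggregates.

Leave the occasional dot in the fed picture, and tell the students to expect a few because cells are always doing some recycling. If they'll be imaging for themselves, keep a spare pair of fixed slides in the dark at 4 °C for the day.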